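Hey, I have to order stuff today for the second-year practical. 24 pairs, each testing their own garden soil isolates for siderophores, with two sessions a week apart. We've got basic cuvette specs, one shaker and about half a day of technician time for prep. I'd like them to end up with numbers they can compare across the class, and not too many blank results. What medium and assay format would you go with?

I'd use liquid CAS in cuvettes, with cultures grown in iron-free MOPS minimal medium containing 0.4% glucose and 0.3% low-iron casamino acids. It suits many soil bacteria and avoids phosphate interference.

- In session one, each pair inoculates three isolates and a known producer, such as Pseudomonas putida KT2440, into 3 mL medium in vented plastic culture tubes. Rack all 96 on the shaker at 28 °C for three days, then refrigerate.
- In session two, they microfuge the cultures, mix 0.5 mL supernatant with 0.5 mL CAS shuttle reagent and read at 630 nm after 30 minutes, zeroed on water.
- They report 100 × (reference minus sample)/reference, using sterile medium plus reagent as the reference.

Some producers look blank on glucose and others on succinate. If 72 more tubes fit, also grow each isolate with succinate replacing glucose, read it against its own reference and compare best scores. Otherwise, have students report blanks as "not detected in this medium".

Order the medium ingredients, including sodium succinate, plus Chrome Azurol S, HDTMA, ferric chloride, anhydrous piperazine, HCl, 5-sulfosalicylic acid, culture and microfuge tubes, 300 semi-micro cuvettes and the control strain. Add syringe filters if you have no microfuge, and desferrioxamine for a guaranteed positive. Making 500 mL of each medium from one base and 200 mL reagent fits into half a day.

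If students are starting from soil, have them plate it on King's B in session one, then get someone to pick colonies into broth three days later. Choosing fluorescent ones is your best protection against blank results.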